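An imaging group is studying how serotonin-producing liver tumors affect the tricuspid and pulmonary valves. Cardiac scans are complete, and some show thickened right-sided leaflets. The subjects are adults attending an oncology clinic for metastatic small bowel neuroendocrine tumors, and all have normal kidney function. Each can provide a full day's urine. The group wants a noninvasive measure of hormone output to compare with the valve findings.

Measure 5-hydroxyindoleacetic acid (5-HIAA) in 24-hour urine, as is standard. The choice follows from how these subjects dispose of serotonin.

Daily excretion of a metabolite roughly equals hormone production multiplied by the fraction taking that route. It reflects production well when the fraction is large and stable.

In mice with serotonin-producing liver tumors, 5-HIAA can remain near control levels while the valves remodel, possibly because glucuronidation takes the surplus. There, urinary ln(serotonin/creatinine) can be the better readout, although laboratories' results are mixed and anyone using mice should check both analytes. These subjects are human. Monoamine oxidase and aldehyde dehydrogenase convert most of their serotonin to 5-HIAA, so the reason for switching is absent.

The remaining steps follow from the other influences on the measurement.

1. Dietary serotonin also becomes 5-HIAA. Have participants avoid bananas, pineapple, kiwifruit, plums, tomatoes, avocados and walnuts for three days before and during collection.
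2. Medicines can alter secretion or interfere with the assay. Review them with the laboratory, and record any somatostatin analog treatment.
3. Secretion fluctuates, so collect a whole day's output. Discard the first morning void, then keep everything through the next morning's void. Refrigerate it with the preservative the laboratory specifies.
4. Missed voids lower the total. Record the volume, and use creatinine excretion to judge completeness.
5. Quantify 5-HIAA with a validated HPLC or LC-MS/MS assay.
6. Concentration depends on fluid intake, so calculate daily output: 5-HIAA (mg/day) = concentration (mg/L) × urine volume (L/day).
7. Compare the result with the laboratory's reference interval, and plot it against the severity of right valve disease.

Repeat any collection that seems incomplete or conflicts with the clinical picture. Otherwise, read a clearly raised value in the usual way, as evidence of serotonin overproduction.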